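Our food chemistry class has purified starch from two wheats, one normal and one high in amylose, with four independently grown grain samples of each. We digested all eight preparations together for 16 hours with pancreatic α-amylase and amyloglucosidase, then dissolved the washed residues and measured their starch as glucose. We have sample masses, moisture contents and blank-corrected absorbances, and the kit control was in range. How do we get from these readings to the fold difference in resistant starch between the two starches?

Start from what the assay counts, which is any starch left after 16 hours. That amount depends on both the starch and how well digestion proceeds around it.

In wheat wholemeal, changing only the α-amylase lot can double the result while kit controls barely move, possibly because other flour components hinder some lots. If a lot change multiplies two flours' results by f₁ and f₂, it multiplies their ratio by f₁/f₂. Those factors can differ, so even a side-by-side wholemeal ratio needs confirming with a second lot.

Your samples, however, are purified starches. The flour matrix has been removed, and purified starch appears to read essentially the same across lots. Both factors are then close to 1, so the usual calculation applies.

1. Absorbance is proportional to glucose. The glucose in each aliquot is therefore the standard's glucose mass × sample absorbance / standard absorbance, given equal final reaction volumes.
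2. Multiply by extract volume / aliquot volume, and by any further dilution, to obtain the residue's total glucose, G, in milligrams.
3. Hydrolysis adds water to each glucose unit, so the original starch mass is G × 162/180, or 0.9G.
4. Dry mass, W, is the sample mass in milligrams × (1 − moisture fraction). Resistant starch is then 90G/W percent.
5. Take the natural logarithm of each of the eight results. Subtract the normal group's mean from the high-amylose group's mean to obtain d.
6. With s₁ and s₂ as the groups' standard deviations on that scale, calculate SE = √(s₁²/4 + s₂²/4).
7. Report exp(d) as the fold difference, with 95% limits exp(d ± t × SE), using Welch's degrees of freedom for t.

Record the lot as routine. The evidence for starch's stability is limited, and anyone can check it with another lot, but nothing here calls for a correction. Report your ratio as applying to the purified starches.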